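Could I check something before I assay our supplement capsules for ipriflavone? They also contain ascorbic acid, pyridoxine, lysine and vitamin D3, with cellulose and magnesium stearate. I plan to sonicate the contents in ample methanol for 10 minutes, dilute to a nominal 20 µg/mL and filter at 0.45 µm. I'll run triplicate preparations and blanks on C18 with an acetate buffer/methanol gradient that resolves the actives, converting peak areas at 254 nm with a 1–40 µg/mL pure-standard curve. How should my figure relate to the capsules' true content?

The main thing to consider is whether the other ingredients could make ipriflavone respond differently from your pure standard. With UV detection, they would have to absorb under its peak or change its chemical form as it passes through the cell. Ascorbic acid, pyridoxine and lysine are very polar and elute well before it, while vitamin D3 elutes much later and is normally present only in micrograms. Cellulose stays undissolved, and any dissolved stearate is essentially transparent at 254 nm. A 2% bias would need interference equivalent to 0.4 µg/mL of a strong absorber at just that retention time, which is unlikely with your separation. Ipriflavone also has no free phenol to ionise or bind magnesium, and ascorbic acid will not appreciably reduce it under these conditions.

The other possibility is physical loss, because ipriflavone is hydrophobic and barely soluble in water. It could remain in the powder or stick to the filter. However, ten minutes of sonication in ample methanol should dissolve it, and neither cellulose nor a little lubricant should hold much back. Adsorption to the membrane could matter in a mostly aqueous diluent, but it should be negligible in methanol or a methanol-rich mixture. Mild warming in the bath will not degrade it, and making up to volume after cooling removes the small expansion error.

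Your figure should therefore match the true content within ordinary assay error, roughly 2–3%, with no appreciable bias from the matrix. The nominal 20 µg/mL sits comfortably within your curve, and pure-standard calibration is appropriate. Keep samples and standards in the same methanol-rich diluent, discard the first portion of filtrate, and convert to milligrams per capsule using the dilution factor, standard purity and mean fill mass.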